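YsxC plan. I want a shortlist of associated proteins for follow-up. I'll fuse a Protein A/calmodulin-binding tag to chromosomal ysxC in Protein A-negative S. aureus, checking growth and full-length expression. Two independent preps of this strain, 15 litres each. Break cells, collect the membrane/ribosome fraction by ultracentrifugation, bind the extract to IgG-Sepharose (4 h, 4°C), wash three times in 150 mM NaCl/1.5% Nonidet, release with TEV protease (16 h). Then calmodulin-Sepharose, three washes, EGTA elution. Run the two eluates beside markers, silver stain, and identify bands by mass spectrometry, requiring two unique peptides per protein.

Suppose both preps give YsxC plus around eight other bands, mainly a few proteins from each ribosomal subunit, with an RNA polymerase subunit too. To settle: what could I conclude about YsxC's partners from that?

Ultracentrifugation concentrates ribosomes along with YsxC, so the likeliest contaminants are also the expected partners. Sepharose, immobilised IgG and the tag all offer binding surfaces during long incubations. Calmodulin is acidic and can retain basic ribosomal proteins, and EGTA releases anything bound through calcium, whether tagged or not. Nonidet with 150 mM salt does little to disrupt strong electrostatic binding.

TEV release and a second column remove most background, but silver staining detects nanograms, a minute fraction of the ribosomal protein in 15 litres of culture. Carryover could therefore plausibly supply all eight bands. A second prep would reproduce it, while two unique peptides establish only identity.

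RNA is another route: without nuclease treatment, it can tether ribosomal proteins and RNA polymerase to the bait without direct contact.

The result would thus identify proteins that reproducibly survive this purification, without establishing any as a specific YsxC partner. Ribosome association is plausible for this GTPase, but the same list could arise without it. An unrelated, similarly expressed tagged protein should be processed identically, ideally alongside the untagged parent, with whole eluates compared by mass spectrometry. Only proteins enriched with YsxC merit the shortlist, with nuclease treatment and reciprocal pull-downs as follow-up.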